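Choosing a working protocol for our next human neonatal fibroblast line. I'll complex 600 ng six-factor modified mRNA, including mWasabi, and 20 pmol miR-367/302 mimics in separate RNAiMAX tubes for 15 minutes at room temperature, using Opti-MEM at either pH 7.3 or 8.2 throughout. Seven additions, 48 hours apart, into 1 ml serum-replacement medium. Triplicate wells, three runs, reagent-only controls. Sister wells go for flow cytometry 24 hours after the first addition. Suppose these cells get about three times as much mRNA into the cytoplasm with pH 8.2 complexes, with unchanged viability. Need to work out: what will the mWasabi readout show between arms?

Let's count molecules to see whether three times the message can make three times the protein. We have 600 ng of mRNA, very roughly 6 × 10^11 transcripts. Assuming a few tens of thousands of cells, around 10% uptake and around 1% endosomal escape, we get a few tens of thousands of cytoplasmic copies per cell, against a few hundred thousand endogenous messages. Translation should have room to respond. Very sparse plating or unusually heavy uptake could compress the difference in the brightest cells, but erasing it would require the pH 7.3 arm to be near capacity already. The mWasabi share of the mixture is the same in both arms.

Next we compare the clocks. Delivery takes hours, the fluorophore matures in roughly an hour or less, and the protein persists for around a day or longer. At 24 hours we are reading accumulated product from a single addition, with similar decay and dilution in both arms.

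Could pH also change delivery of the mimics? It could, and at about 20 nM they should be active. To distort this readout, though, they would have to change reporter output substantially within a day. An ordinary mWasabi transcript is not designed as a miR-302/367 target, and indirect effects on growth should be small that early. Mimic delivery matters more if we later attribute a difference in colonies to mRNA alone.

We should therefore see roughly threefold higher background-subtracted mean mWasabi fluorescence across all live single cells with pH 8.2, perhaps somewhat less. The positive fraction should also rise if it has room, but need not triple because it depends on the gate and stops at 100%. We would set that gate with the reagent-only wells, report both measures, and choose pH 8.2 as the working condition for mRNA delivery.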